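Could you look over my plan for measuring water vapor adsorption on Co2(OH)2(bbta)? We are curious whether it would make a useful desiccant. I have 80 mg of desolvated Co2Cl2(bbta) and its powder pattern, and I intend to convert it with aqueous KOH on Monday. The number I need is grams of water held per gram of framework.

Your result is per gram, so the KOH matters: it can leave significant Co(OH)2 that you would weigh as framework. Use a weak base, which keeps free hydroxide low. Cover your 80 mg with 80 mL of 1 M aqueous ammonia for about 24 hours at room temperature. Filter and renew the solution until you have completed three soaks, then wash with water until the washings are no longer basic. Experience elsewhere is mixed, so check your own product for Co(OH)2 by powder diffraction and measure residual chlorine before running isotherms.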